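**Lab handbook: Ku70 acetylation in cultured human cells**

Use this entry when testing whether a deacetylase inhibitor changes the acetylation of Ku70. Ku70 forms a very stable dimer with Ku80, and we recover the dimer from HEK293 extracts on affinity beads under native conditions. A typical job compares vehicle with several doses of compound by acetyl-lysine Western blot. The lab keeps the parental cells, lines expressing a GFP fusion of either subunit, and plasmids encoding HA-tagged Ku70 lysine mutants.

1. **Use the line with GFP on Ku80, leaving Ku70 untagged.** This choice matters more than any below. A terminal tag can suppress modification of the protein carrying it, so pulling on tagged Ku70 could make an active compound look inactive. Normal growth and dimer formation do not exclude this. Neither does placing the tag far from known sites, because a terminus may support acetylation elsewhere.

2. **Pilot the capture and washes.** Ku70 is recovered only while it stays bound to the bait. Include deacetylase inhibitors in all lysis buffers to preserve the modification.

3. **Split each eluate between a silver stain and blots.** The stain shows yield and separation. Expect Ku70 near 70 kDa and the fusion near 110 kDa, but check, since proteins do not always migrate as predicted.

4. **Confirm the Ku70 band by mass spectrometry.** An acetylated contaminant of similar size would mislead you.

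5. **Probe with two independent anti-acetyl-lysine antibodies and read native Ku70.** Different antibodies see different sites. Record a blank Ku80 band as inconclusive, because that subunit is tagged.

6. **Divide acetyl signal by Ku70 recovered, then compare each dose with vehicle.** Otherwise a change in yield can pass for a drug effect. Use unsaturated exposures.

7. **Validate the HA plasmids before using them.** Compare the normalized signal of HA-tagged wild-type Ku70 with that of untagged Ku70. Even a 3 kDa epitope may suppress acetylation, and mutants tell you little if their parent construct has already lost it.

8. **Cross-check important results in parental cells with an antibody against native Ku70.** The tag on Ku80 could have effects of its own.

These precautions rest on unquantified observations of C-terminal tags on one yeast protein, Shs1. The mechanism is unknown, and the evidence does not cover N-terminal tags. Ku70 may tolerate tagging, which step 7 will tell you.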